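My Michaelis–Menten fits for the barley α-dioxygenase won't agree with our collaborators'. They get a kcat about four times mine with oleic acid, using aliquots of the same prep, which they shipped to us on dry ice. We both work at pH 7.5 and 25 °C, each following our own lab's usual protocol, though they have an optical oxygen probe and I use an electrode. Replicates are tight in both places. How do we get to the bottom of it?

I'd suspect the two protocols first, especially the buffer and how the oleate is dispersed, followed by shipping damage. The quickest test is to run their exact recipe beside yours on your electrode, using one aliquot, and to exchange raw traces and calculations. Then work through these possibilities.

1. The assay mixtures may differ. Phosphate, HEPES, MOPS and PIPES can substantially inhibit some α-dioxygenases. Barley's may or may not be sensitive, so if you use one of these, compare it with Tris at pH 7.5. Detergent type and concentration change how much oleate is available, while added hemin or peroxide activator can raise activity. If their recipe closes the gap, swap components singly and agree on one version with fresh oleate.
2. Your aliquots may have lost activity through freezing or acidification by CO2 from the dry ice. Compare Soret/A280 ratios, and have them test an aliquot kept on dry ice for two days. If it suffers, reship in gasketed tubes inside sealed foil bags.
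3. The calculations may differ. Dividing by heme content rather than total protein could explain fourfold in a poorly loaded prep. Also check that both instruments read about 250 µM oxygen in air-saturated buffer and zero with dithionite.
4. Your electrode may miss the fastest phase, since the enzyme can inactivate during turnover. Fit the same early window, replace the membrane and use a quarter as much enzyme. The calculated kcat should not change with dilution.

If the gap survives, borrow their probe and record one reaction with both sensors.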